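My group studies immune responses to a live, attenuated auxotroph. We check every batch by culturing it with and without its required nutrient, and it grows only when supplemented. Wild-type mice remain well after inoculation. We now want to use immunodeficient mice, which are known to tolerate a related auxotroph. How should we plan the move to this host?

All-or-none growth results arise because the test offers only plenty of nutrient or none. Tissues may offer a little, allowing an unreverted organism to multiply slowly. Healthy immunity can conceal that growth, and a related strain may be tolerated because it needs far more nutrient.

Start by comparing the two strains directly. Wash each twice, then culture duplicates across a twofold nutrient series that includes zero. Use direct counts sensitive to a few divisions, and perform three independent runs. Record where growth first exceeds the zero control and where it plateaus. If yours starts at trace concentrations or far below the reference, assume it will replicate in vivo, and switch if you need non-replication.

Because no safe cutoff is established, pilot the exact dose and genotype for at least four weeks, with wild-type controls and humane endpoints. Measure burden well into the second week and calculate net doublings as log2(recovered/inoculated). Reculture with and without nutrient to check for reversion. Measure cytokines too, since inflammation can kill at low burden.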